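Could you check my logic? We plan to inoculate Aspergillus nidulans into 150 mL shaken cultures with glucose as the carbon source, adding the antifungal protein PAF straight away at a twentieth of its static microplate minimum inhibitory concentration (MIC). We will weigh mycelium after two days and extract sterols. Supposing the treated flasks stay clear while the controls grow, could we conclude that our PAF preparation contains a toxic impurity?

Your argument assumes that a dose which is mild in one kind of culture stays mild in another. An inhibitory threshold belongs to the conditions under which it was measured, and when mixing, volume and timing change together, it can move unpredictably.

Here the threshold comes from still wells and is being applied to shaken flasks. If it falls, pure protein could leave the flasks clear, and you would discard a good preparation. I suspect this because another antifungal protein, AfpB, can stop Penicillium digitatum at about MIC/60 when added at inoculation to strongly shaken flasks. At MIC/130 it removes about 95% of the biomass, even with richer medium and more spores. Nobody knows why, and PAF may behave differently.

So clear flasks would not establish an impurity. First titrate PAF in the actual 150 mL cultures, keeping medium, inoculum, shaking and harvest time as planned. Use twofold steps from MIC/16 to about MIC/1,000 with an untreated control, and extend the range until you bracket partial growth. Weigh each harvest, and take a dose that inhibits reproducibly while leaving enough for sterol extraction.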